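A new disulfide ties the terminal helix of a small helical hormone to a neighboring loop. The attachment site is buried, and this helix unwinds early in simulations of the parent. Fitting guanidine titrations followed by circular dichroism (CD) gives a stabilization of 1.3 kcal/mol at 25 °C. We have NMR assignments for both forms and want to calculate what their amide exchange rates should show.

Begin with what each signal counts.

1. Let f_h and f_c be the folded fractions of the terminal helix and core. After baseline correction, the normalized CD signal is S = a f_h + (1 − a) f_c, where a is the terminal helix's share. Overlapping transitions can sum to one smooth curve. Raising f_h alone shifts that curve, and a two-state fit credits the shift to the whole protein.

2. An amide exchanges only while open. If closing is much faster than chemical exchange (EX2) and opening is rare, k_observed = K_open k_intrinsic. Its protection factor is thus PF = k_intrinsic/k_observed = 1/K_open.

3. Since ΔG_open = −RT ln K_open, subtraction gives ΔΔG = RT ln(PF_variant/PF_parent). Only the most protected core amides yield the global value.

4. If the helix melts independently, anchoring it changes f_h but leaves the core's K_open alone. The core ratio is then one, and weak coupling raises it modestly. The obvious prediction, exp(1.3/0.593) or about ninefold, becomes a likely ceiling.

5. Decide whether that case applies. Early unwinding suggests it does, and low protection or broad amide lines in the parent would add support. Burial does not establish membership in the core.

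6. Design for a ratio near one. Collect two-dimensional spectra of both forms on one schedule, mostly between a quarter of the parent's half-life and three half-lives, plus a few late points. Two rates with 5% errors give a ratio uncertain by about 7%, enough to resolve a 30% change.

7. Local opening should respond more, so record early one-dimensional spectra for fast amides near the disulfide and report them separately.

This model is plausible, but its experimental support is narrow. Before accepting it, match conditions between methods, check self-association, and look for sharper lines, more helical shifts, and slower proteolysis in the anchored segment.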